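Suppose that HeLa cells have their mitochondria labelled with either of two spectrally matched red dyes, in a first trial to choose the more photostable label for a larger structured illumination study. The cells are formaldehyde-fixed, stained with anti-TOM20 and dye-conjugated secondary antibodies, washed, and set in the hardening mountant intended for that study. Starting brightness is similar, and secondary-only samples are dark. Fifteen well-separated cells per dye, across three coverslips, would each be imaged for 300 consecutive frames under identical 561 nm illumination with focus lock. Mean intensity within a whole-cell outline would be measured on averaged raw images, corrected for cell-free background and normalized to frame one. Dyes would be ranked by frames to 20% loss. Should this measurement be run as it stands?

A bleaching comparison predicts later performance when the dyes experience the same chemistry and light in both settings. Rankings can change between liquid buffer and hardened resin, because oxygen access and dye mobility differ, but you are already using the mountant intended for the study. Curing could vary between preparations, though three coverslips should expose that as disagreement between them. With matched spectra, identical illumination and similar starting brightness, neither dye should win simply by being barely excited.

Then I wonder about the whole-cell outline, since much of it contains no mitochondria. That dilutes the signal by a constant factor, which cancels on normalization. A substantial autofluorescent floor would not cancel, but your secondary-only samples are dark, and the cell-free correction removes camera offset and mountant background. Fixed mitochondria cannot move out of the outline, focus lock handles axial drift, and separating the cells limits bleaching before their turn.

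Could the patterned light distort things? Reconstruction can rescale intensities, but you are measuring averaged raw images, where the stripes even out and signal remains proportional to emission.

That leaves the endpoint. An early 20% drop might include reversible dark states as well as permanent destruction. During consecutive imaging, though, either costs you signal, so both belong in a practical comparison. A dye might also never lose 20% within 300 frames. If only one holds out, it wins, and if both do, you have learned that either is stable enough over that exposure.

None of this undermines a first choice between the two labels. Run the measurement as it stands.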